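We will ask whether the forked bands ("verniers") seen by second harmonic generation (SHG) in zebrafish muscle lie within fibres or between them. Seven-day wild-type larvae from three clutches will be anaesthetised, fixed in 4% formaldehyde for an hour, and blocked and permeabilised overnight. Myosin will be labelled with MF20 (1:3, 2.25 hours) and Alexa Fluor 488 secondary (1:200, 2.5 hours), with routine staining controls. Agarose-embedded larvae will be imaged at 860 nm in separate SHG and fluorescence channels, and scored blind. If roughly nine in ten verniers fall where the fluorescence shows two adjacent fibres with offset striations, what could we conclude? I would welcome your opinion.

You could conclude that most verniers in these larvae lie between adjacent fibres, and so are poor evidence of forked sarcomeres within a fibre.

The strength of the design is that the two channels form images differently. SHG is coherent, so signals from two offset sets of myosin filaments within the focal volume can interfere and draw a curved or forked band. Fluorescence is incoherent and reports more directly where the myosin sits. A fork in SHG over two separate, offset fibres in fluorescence is what an optical origin predicts.

Could the antibody itself have created the forks? It would have to rearrange bands on the micrometre scale in muscle that has already been crosslinked by formaldehyde, which is implausible. Bound antibody might slightly alter SHG brightness, but verniers also appear in unstained muscle, so labelling is not a credible explanation.

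Blind scoring across three clutches supports applying the finding to wild-type larvae of this age. The remaining tenth could be true irregularities within fibres or boundaries too fine to resolve.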